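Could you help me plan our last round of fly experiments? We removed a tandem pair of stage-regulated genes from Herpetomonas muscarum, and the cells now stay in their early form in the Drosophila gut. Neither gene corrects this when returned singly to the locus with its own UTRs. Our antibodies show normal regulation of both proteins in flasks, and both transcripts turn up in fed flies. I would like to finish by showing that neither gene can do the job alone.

Most people would score more flies, but that cannot reveal whether these constructs make protein in the gut. Neither can flask blots or gut RNA. Feed parallel groups wild type, the deletion, each single add-back and a line restoring the intact pair. Dissect during normal expression, including before development diverges if possible. Immunostain, set background with gut-derived deletion cells, and compare stages identified by shape. If the pair rescues and each single line expresses its protein comparably, your claim stands. Missing protein leaves it unresolved, because absence might either produce the arrest or follow from it.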